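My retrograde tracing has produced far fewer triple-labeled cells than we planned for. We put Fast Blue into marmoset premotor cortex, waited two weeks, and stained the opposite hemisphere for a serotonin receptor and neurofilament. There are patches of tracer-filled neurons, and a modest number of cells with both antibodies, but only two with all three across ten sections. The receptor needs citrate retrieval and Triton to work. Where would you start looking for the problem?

I would start with loss of Fast Blue during staining. It is not covalently fixed in the cell, and hot citrate and Triton can wash it out, leaving only the brightest neurons. Count tracer cells in an untreated adjacent section and compare the same patch after staining. Better still, photograph one section in buffer before retrieval, after retrieval and at the end.

1. If tracer cells disappear, try gentler retrieval, around 80 °C for 20 to 30 minutes, and 0.1% Triton during blocking only, checking that the receptor still stains. Use an aqueous mountant without DAPI and minimize UV exposure. If the receptor needs the full treatment, image the tracer first and register the stained images to it using blood vessels.

2. If the tracer survives, check whether two is actually unexpected. Multiply the tracer count by the fraction of neurons in that layer carrying both markers. For example, 100 tracer cells at 3% predicts only three triples if the labels are independent. Only some callosal neurons are rich in neurofilament, so score each marker against the tracer separately. If tracer cells are simply scarce, check that the injection included layer 3, and sample more sections through the densest homotopic patches.

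3. If either antibody labels only the section surfaces in a z-stack, deeper tracer cells are being scored as negative. Extend the primary incubation to 48 to 72 hours at 4 °C, cut thinner sections, or count only within the depth both antibodies reach.

Two weeks is normally enough for transport in a marmoset, so I would keep that. For future animals, consider cholera toxin B, which can be detected with an antibody, after testing it with your retrieval. If tracer retention and penetration are both good, the overlap may really be small, and you can report it as a proportion of tracer cells with a confidence interval.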